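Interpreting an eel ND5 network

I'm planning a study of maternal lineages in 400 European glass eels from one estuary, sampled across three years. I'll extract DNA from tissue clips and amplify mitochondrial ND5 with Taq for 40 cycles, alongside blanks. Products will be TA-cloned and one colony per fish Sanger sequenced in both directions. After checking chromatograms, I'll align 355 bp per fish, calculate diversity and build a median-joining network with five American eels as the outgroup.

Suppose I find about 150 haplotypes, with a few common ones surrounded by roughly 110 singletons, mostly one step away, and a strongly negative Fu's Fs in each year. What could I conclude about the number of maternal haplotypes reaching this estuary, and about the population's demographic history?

A star-shaped network with many singletons and a negative Fu's Fs would ordinarily suggest high maternal diversity and past population expansion, or a selective sweep.

However, each sequence here comes from one cloned molecule, which preserves any mistakes Taq made in its ancestry. At roughly 2 to 10 errors per 100,000 bases per doubling, 355 bp and about 25 effective doublings give 0.2 to 0.9 errors per clone. That means roughly 70 to 240 of your 400 sequences could be altered, enough to explain most or all of the singletons. These errors would usually sit one step from common haplotypes and drive Fs negative every year. Clean chromatograms, bidirectional reads and blanks would not expose them, because the clone really contains the change.

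Eels may well have many rare haplotypes, but these data would establish neither 150 lineages nor an expansion. Only the common haplotypes are secure. Sequence the PCR products directly, so that scattered errors disappear into the consensus, confirm singletons from fresh amplifications, and then recalculate diversity and Fs.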